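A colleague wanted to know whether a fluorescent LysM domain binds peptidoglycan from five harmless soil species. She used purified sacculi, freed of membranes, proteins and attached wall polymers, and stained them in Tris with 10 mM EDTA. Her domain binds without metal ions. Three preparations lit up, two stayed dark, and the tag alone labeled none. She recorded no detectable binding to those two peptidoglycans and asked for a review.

Fluorescence appears wherever a probe finds ligand that has survived sample handling. On whole cells, EDTA can release lipopolysaccharide or disrupt S-layers and so erase real surface binding. Mapping which bacteria a domain recognizes therefore requires untreated cells of every species.

Here, however, the material is purified peptidoglycan, and the claim concerns only that polymer. There is no outer layer left for EDTA to remove, and the probe needs no cations. Her reading stands, and she can report three preparations bound and two without detectable binding under these conditions.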